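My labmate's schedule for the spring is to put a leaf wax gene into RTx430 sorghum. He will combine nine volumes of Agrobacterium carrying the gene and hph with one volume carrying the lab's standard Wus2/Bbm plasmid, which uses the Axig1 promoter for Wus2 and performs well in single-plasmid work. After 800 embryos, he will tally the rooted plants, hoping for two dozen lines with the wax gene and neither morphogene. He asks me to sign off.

The plants he wants arise from cells that take up only the wax construct and are stimulated by nearby cells that took up the morphogenes. In single-plasmid work, the selected cell has its own morphogenes, so success there doesn't establish that the plasmid can act as a helper. An Axig1:Wus2 vector can give no trait plants in this role in RTx430. The evidence is thin, and weak WUS production is only one candidate explanation.

I would have him divide his first embryo batch between his plasmid and pGL190, a working helper with PLTP driving both genes. Each is mixed with the same wax culture, and each culture also goes on embryos alone.

His tally needs changing too. He should use PCR for the wax gene, hph and Bbm to remove escapes and carriers, then adaptor-ligation PCR, with a wild-type control, to identify independent events among plants sharing an embryo.

I will sign off on that batch now. The remaining embryos go to his plasmid if it equals pGL190, and to pGL190 if only that works.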